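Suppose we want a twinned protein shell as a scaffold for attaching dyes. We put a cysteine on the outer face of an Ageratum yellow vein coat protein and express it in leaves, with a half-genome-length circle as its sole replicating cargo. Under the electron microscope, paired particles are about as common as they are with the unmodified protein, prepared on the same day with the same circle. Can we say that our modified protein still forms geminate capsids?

Yes, we can. Pair counts become unreliable when the cargo is full-length DNA, because two unfused shells can then sit together and pass for a geminate. In that setting, you would count only pairs with a straight junction running their whole width. Our cargo is half-length, and with it a protein that cannot make the interface is expected to give singles alone. So divide pairs by total particles for each protein, report the two fractions, and conclude that the cysteine is tolerated under these conditions. We can move on to labelling.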